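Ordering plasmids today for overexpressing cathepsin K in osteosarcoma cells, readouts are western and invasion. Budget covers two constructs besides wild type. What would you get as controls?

I'd get the matching empty vector and a catalytically dead mutant, C139S in human preprocathepsin K numbering (C25S in the mature enzyme). Empty vector gives you baseline invasion, and the mutant tells you whether any increase needs proteolysis. Keep the backbone, promoter and tag identical, and have the vendor check the residue against your reference sequence.

Leave the signal peptide and propeptide intact. I'd go untagged with a good cathepsin K antibody, or use a small C-terminal tag, since an N-terminal one disrupts targeting or is lost during processing. Blot both lysate and conditioned medium, expecting proenzyme near 40 kDa and mature enzyme near 27 kDa. The mutant cannot activate itself and may show more precursor, so compare expression using both bands. Other proteases in your cells may still process it, so a mature band in that lane doesn't mean the mutation failed. Judge activity by substrate cleavage, for example of Z-Gly-Pro-Arg-AMC, with empty vector as the baseline.

If you already have the empty vector, spend the spare slot on a mutant that retains general protease activity but loses most collagenase activity, such as Y67L/L205A (mature numbering). That is worthwhile if your claim is specifically about collagen degradation. Otherwise, put the money towards odanacatib, which tests activity independently and also inhibits the endogenous enzyme.

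For invasion, include a collagen I barrier, because Matrigel alone could miss this enzyme's main effect. Run uncoated inserts and a cell count alongside so that changes in migration or growth don't pass for invasion.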